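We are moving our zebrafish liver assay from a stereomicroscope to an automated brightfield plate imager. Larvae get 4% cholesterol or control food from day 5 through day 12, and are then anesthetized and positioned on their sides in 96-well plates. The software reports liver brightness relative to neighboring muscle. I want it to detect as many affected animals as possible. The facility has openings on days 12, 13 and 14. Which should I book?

Book day 14, and withhold food for the preceding 48 hours. After the morning meal on day 12, transfer both diet groups to clean water. Liver opacity strengthens over two days of fasting, whatever instrument records it, so either earlier slot could miss roughly a quarter to a third of responders. Lock the imaging settings and make sure equally fasted controls remain clear, because starvation alone can produce steatosis. Evidence for this interval is limited, so follow a few individuals on your stereomicroscope at 0, 24 and 48 hours to confirm it.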